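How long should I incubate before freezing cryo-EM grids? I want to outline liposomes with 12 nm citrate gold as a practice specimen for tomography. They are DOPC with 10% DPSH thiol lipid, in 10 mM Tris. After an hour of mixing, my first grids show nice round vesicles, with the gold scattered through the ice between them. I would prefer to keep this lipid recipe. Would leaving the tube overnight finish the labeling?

Extra time is unlikely to help much, because the gold is barely reaching the thiols. DPSH has an anionic phosphate, which puts vesicles like yours at around −35 mV. They repel citrate gold, and the low salt that keeps your colloid stable leaves that repulsion poorly screened. You need a positive membrane at the moment of mixing.

Since you want to keep your lipids, use temporary acidification:

1. Confirm the negative zeta potential in your Tris.
2. Titrate the liposomes, at 9 mg/mL, with 1 M HCl until the zeta potential becomes positive. This may take a pH near 2. The change of sign is your endpoint and is the crucial part.
3. Add them to stirring colloid (about 1 mM gold atoms) at 100 µL of liposomes per 220 µL of gold, in 50 µL portions every three minutes. Never acidify the gold by itself, as it will clump within minutes.
4. Stir at room temperature for two hours.
5. Dialyze overnight against cold Tris and check that the pH has recovered. The gold stays attached once the acid is gone.
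6. Try other ratios and use the heaviest loading that remains dispersed.

Before freezing, run light scattering on the product and both ingredients. You want a Z-average some 15–45 nm above the bare vesicles, polydispersity no higher than about 0.2, and no extra peak from gold or aggregates. The final zeta potential tells you nothing useful on this route. Your tomograms should then show particles on the membranes, though coverage may be partial.

If you can change lipids after all, use DOPC:DOTAP:DPSH at 65:25:10 by mass and 3 mg/mL, with the same volumes and stirring time and no acid. DOTAP binds gold too, so any claim of covalent attachment needs a thiol-free control.

These amounts have a narrow basis, so try a small batch first. Even survival through dialysis is only indirect evidence of Au–S bonds.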